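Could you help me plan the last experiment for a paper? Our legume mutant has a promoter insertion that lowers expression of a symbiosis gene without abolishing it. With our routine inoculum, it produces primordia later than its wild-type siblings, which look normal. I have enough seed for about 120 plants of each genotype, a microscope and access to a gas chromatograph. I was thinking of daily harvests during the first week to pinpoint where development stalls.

Split each genotype between your routine inoculum and a highly compatible strain, applied on the same day at equal density. This matters more than daily harvests. An inferior partner can stretch a weak mutant's early delay without visibly slowing its siblings, and you could end up pinpointing a stall peculiar to that pairing. On Medicago A17, for instance, Sinorhizobium meliloti 1021 should be checked against S. medicae WSM419. For an unfamiliar host, choose by wild-type dry shoot weight on low nitrogen.

Spread your harvests out. Inspect curls and threads with marked bacteria around day 3, then count primordia, white nodules and pink nodules near days 4, 10 and 18. Save plants for acetylene reduction at three weeks, sections of the compatible strain's pink nodules at four, and shoot weights at eight.

For each trait measured with both partners, test whether the mutant's shortfall differs between them. Shared defects belong to the allele within your conditions, while changing ones need reporting by strain. There is too little evidence to predict how far your mutant will shift.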